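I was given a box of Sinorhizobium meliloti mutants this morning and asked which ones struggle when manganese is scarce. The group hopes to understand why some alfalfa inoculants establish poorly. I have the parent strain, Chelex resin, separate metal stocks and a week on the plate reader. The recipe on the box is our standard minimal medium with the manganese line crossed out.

A quick run could label sensitive mutants as normal, since even 1 µM iron can cover their defect. Whether that happens in rhizobia is something I must check. I'll preculture and assay in Chelex-treated medium without manganese, iron or zinc, then return each separately at 1 µM, and all together. I'll keep mutants whose growth relative to the parent is low and recovers with manganese, even if iron helps too. Since three metals are missing, I'll confirm specificity by testing whether deleting manganese importers worsens each defect, compared with the importer-deficient parent.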